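In late-pregnant FVB mice, deleting the drug efflux pump P-glycoprotein (P-gp) barely changes digoxin's fetal-to-maternal plasma ratio, although it raises digoxin's maternal brain-to-plasma ratio about fortyfold. The placental pump is working, since the same deletion raises paclitaxel's fetal ratio several-fold. Trusting digoxin because it performs well in brain would therefore make you underestimate placental P-gp.

A possible explanation is that digoxin bypasses the pump through gap junctions, the channels joining the mouse placenta's two barrier layers. Another transporter is a less likely alternative.

To measure placental P-gp in these mice, use paclitaxel. Complete P-gp loss raises its fetal ratio roughly threefold at gestational day 15.5 and seven- to eightfold at day 17.5. Its sensitivity to partial loss isn't established.

1. Infuse to a steady concentration. A workable recipe is the Taxol formulation, diluted with water to 3.51 mM paclitaxel and pumped subcutaneously at 1.0 µL/h for 48 hours.

2. Measure maternal and fetal plasma with an assay that quantifies 0.2 ng/mL, because wild-type fetal concentrations are only a few percent of maternal ones.

3. Match gestational age between groups, since both the signal and plasma protein binding change with age.

4. For unbound ratios, dialyze maternal and fetal plasma separately. A workable recipe is 100 µL containing 26 nM paclitaxel against 350 µL of phosphate-buffered saline for 12 hours at 37°C. Each unbound fraction is the buffer-to-plasma concentration ratio. Multiply the total fetal ratio by the fetal fraction divided by the maternal one.

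5. Include knockout or inhibitor controls. Both parents should be knockouts, because the placental barrier is fetal tissue. An unbound ratio below one does not prove P-gp activity, because estimates stay below one even in knockouts.

Digoxin remains appropriate for probing P-gp in mouse brain or P-gp-transfected LLC-PK1 kidney cells, and for studying fetal exposure to digoxin itself.

Whether digoxin also misses placental P-gp in other strains, other gestational stages, rats or humans isn't established. In those settings, and in inhibitor or disease studies, validate any probe at the placenta before trusting an unchanged ratio. Term human placenta has far less P-gp, so do not assume paclitaxel's large signal carries over.

To check digoxin in another rodent model, infuse it to a plateau in a few stage-matched wild-type and knockout or fully inhibited pregnancies. In mice, 230 µM at 1.0 µL/h subcutaneously for 72 hours is workable. Measure fetal plasma, maternal plasma and maternal brain. If neither ratio moves, troubleshoot the inhibition and the assay. If the fetal ratio rises several-fold, keep digoxin. If only the brain ratio jumps, switch to paclitaxel and confirm that it responds in your model.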